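A biochemist would naturally assume that any protein with a GPI lipid anchor will move from water into a detergent layer. Aggregated ones partly stay behind, probably because their lipid is enclosed, and seem anchorless unless first unfolded.

Similarly, a weak band on a blot need not mean little protein. The antibody WUE-4 under-reports the lipid carrier ApoE when sialic acid sugars are attached, possibly over its site. Removing them strengthens the signal.

Each assay measures only what remains recognisable.

**Worked case**

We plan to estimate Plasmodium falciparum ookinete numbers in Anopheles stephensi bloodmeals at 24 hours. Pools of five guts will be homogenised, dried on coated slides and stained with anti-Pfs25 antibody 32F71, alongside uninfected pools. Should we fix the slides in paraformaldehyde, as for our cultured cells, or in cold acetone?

The choice determines the state of the only site being detected, and an altered site reads as a missing target. Fixation corresponds to the aggregation or the sugars, so the wrong choice could suggest that ookinetes never formed. Here, however, no way of undoing the change is established.

Choose acetone, for reasons specific to this clone. It apparently fails to recognise paraformaldehyde-fixed ookinetes, probably because its site loses its shape, and uninfected pools would not betray the loss. Acetone preserves binding. Air-dry the homogenate, fix it in ice-cold acetone for two minutes, and then stain with 32F71.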